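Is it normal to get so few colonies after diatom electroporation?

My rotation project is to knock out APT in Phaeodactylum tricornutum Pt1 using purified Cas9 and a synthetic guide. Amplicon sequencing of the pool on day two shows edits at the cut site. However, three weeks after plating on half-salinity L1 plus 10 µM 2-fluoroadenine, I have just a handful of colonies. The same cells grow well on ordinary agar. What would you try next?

An edited pool gives sparse plates when few cells have lost both APT copies, or when those that have lost both fail to form colonies. Pool sequencing cannot separate these causes, but your recipe invites the second. Fresh knockouts recover substantially better on 2-fluoroadenine (2-FA) when the agar also contains **5 µg/ml adenine**.

This surprises most people. An APT mutant has no obvious use for adenine, and if you test that dose on wild type, you will see it doing harm. You might also worry about it competing with the drug. In practice, unedited cells are still eliminated and more mutants come through, for reasons nobody has established. The useful test of a plate is how many freshly edited cells it recovers.

Try this:

1. Repeat the electroporation, with a parallel cuvette lacking the guide.
2. Give both samples two drug-free days so that the APT enzyme already present can decay.
3. Prepare half-salinity L1 agar with 10 µM 2-FA (1.53 mg/L). To half of the batch, add adenine free base at 5 mg/L.
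4. Share each sample equally between the two media. Use several densities and plate everything, saving only a drop for ordinary agar to confirm that the cells are alive.
5. Leave the plates for a fortnight or more. The guide-free sample should produce nothing on either selective medium. If it grows, check the plating density and the drug.
6. Restreak the survivors and genotype both copies of APT.
7. Score each medium as colony number times the proportion verified as edited, divided by the number of cells spread.

Side-by-side evidence is scarce, so I cannot promise a particular fold increase, and the dose and timing may not be ideal. If both media remain sparse, look at delivery next. Keep adenine out of your everyday Pt1 flasks.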